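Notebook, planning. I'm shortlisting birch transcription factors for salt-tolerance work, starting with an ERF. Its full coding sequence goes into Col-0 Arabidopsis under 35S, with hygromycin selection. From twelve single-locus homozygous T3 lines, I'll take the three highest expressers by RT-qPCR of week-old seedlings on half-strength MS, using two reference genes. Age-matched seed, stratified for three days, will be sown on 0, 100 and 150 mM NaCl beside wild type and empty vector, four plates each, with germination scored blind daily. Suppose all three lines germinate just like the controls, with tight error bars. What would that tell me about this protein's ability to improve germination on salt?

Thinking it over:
Before crossing this ERF off, I need to know whether the assay had room to show a benefit. Col-0 will probably finish near full germination on 100 mM NaCl, but 150 mM usually delays it by a day or more. Daily counts on four plates should catch a substantial recovery of that delay, although they could miss a few hours. As long as the controls are visibly slowed, the ceiling doesn't worry me.

Insertion effects and seed history also seem poor explanations. Three independent insertions are unlikely each to cancel a benefit exactly, and age-matched seed with an empty-vector comparison covers the main background differences. A birch protein might lack a partner in Arabidopsis, though ERFs recognise well-conserved promoter elements, so I accept that as the ordinary limit of this screen.

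The timing bothers me more. Radicles emerge about one to three days after the plates leave the cold, so the protein must act in the mature or newly imbibed seed. My expression measurement comes at day seven, in a green seedling many times larger, days after the outcome was settled. The 35S promoter is strong there, but it can be much weaker and patchier in seeds, particularly in the endosperm that restrains the radicle. It can certainly produce germination phenotypes, yet my three best seedling expressers need not have much product at that stage. Because all three share the promoter, they could share the shortfall, and tight error bars would never reveal it.

I would read the result as good evidence that these lines germinate no better on salt, but only weak evidence that the protein cannot help. Low seed expression is a real risk, though I wouldn't call it the likeliest explanation. I'll keep the design and add RT-qPCR on the same seed lots after stratification and a day on salt, before radicles appear. Strong expression would justify lowering this ERF's priority for germination, while weak expression would leave it untested.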